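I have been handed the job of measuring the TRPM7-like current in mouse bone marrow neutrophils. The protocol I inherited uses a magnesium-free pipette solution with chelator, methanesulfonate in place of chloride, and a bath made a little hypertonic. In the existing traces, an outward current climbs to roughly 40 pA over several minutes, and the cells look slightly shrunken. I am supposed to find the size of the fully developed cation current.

A slow outward climb fits TRPM7, but it also fits LRRC8A anion current, which dialysis activates even in shrinking neutrophils. Even gluconate permeates that channel, so I cannot assume methanesulfonate is excluded. Subtracting the first sweep would leave both currents in my answer.

Perforated patch would avoid this, but I need to deliver chelator. I will therefore keep 100 µM NPPB in the bath from the start. First I must check that it spares my channel, ideally using whatever basal current I can resolve in perforated cells. DCPIB at 10–20 µM is my fallback and needs the same check.

I will use gluconate on both sides and keep pipette ionic strength around 150 mM. For proton current I will add 100 µM free zinc, allowing for binding and checking its effect on TRPM7.

I have little evidence on how much anion current will survive in my solutions. Late in pilot recordings I will switch to chloride, with free divalents matched and junction potentials corrected. If outward current rises, my block is incomplete.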